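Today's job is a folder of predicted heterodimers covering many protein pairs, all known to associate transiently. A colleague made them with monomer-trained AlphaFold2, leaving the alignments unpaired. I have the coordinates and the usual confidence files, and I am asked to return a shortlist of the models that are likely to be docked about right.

A quick shortlist by confidence would lose roughly correct poses that score like wrong ones. Switching from pTM to interface pLDDT would gain me little, as it nears interface energy only in spotting excellent models. So I need energy. I'll relieve clashes with FastRelax, holding backbone and side chains under unramped coordinate constraints, then take the most negative REF15 cross-interface energies from InterfaceAnalyzer. Wrong poses often barely touch, which probably explains the cleaner separation. Since experience elsewhere is mixed, I'll compare both rankings on similar solved complexes before sending anything.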